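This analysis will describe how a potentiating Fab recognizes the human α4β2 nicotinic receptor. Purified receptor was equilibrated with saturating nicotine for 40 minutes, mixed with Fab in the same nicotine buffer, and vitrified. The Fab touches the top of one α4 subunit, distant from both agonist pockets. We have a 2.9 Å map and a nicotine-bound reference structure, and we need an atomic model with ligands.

We will model the complex as an ordinary agonist-bound receptor. Closed but empty pockets are a concern when a potentiator reaches unliganded receptor, since it may remotely shut the contacted subunit's lid before agonist enters. Here nicotine had equilibrated before the Fab arrived and remained saturating, so both sites are expected to be filled. We will fit the reference, refine without symmetry, and retain each nicotine after routine inspection of its density. Describing the epitope requires no additional grids with a different mixing order.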